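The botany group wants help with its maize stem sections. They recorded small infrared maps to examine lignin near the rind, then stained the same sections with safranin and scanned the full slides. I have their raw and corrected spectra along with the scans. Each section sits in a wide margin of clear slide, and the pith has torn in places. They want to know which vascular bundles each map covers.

All that empty space matters. Mutual information (MI) between cluster labels only measures predictability, so a lignified cluster falling neatly on glass earns credit. A wrong window at the margin could win even if glass has its own label. My score has to favor empty matching empty.

First I need background labeled in both images. I will threshold integrated absorbance from the raw spectra, since scattering correction disguises empty pixels. For the scan, I will subtract the glass color in optical density and flag whatever is nearly white. At a common pixel size, I will cluster the rest into eight spectral and ten color classes.

Then I will maximize restricted mutual information, MI + m·log₂(1−α) + b·log₂(1 + αm/b), with α = 0.25 and MI in bits, background included. Here b is the share of pixels empty in both images, and m is the share empty in just one. If b is zero, so is the final term.

I cannot assume this carries over to plants, so I will inspect bundle overlays, look for a small m, and vary α and the cluster counts.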